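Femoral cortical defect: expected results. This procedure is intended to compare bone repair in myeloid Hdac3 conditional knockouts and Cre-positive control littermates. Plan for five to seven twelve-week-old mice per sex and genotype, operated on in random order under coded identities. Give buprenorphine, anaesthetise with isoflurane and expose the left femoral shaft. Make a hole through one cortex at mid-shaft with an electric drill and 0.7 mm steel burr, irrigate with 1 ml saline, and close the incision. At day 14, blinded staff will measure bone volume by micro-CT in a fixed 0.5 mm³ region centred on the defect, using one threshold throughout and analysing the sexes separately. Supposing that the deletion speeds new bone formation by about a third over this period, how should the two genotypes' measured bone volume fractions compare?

Micro-CT counts every voxel above the threshold as bone, whether old or new. A 0.7 mm hole through a cortex roughly 0.2 mm thick occupies only about 0.08 mm³, so the region also includes marrow space, where woven bone forms, and probably some original cortex. That cortex adds a similar baseline to both groups, diluting the relative difference without reversing it. At day 14, repair is normally still incomplete, leaving room to detect faster formation.

Knockouts should therefore have a higher mean bone volume fraction than controls in each sex, probably by somewhat less than a third. With five to seven mice per group, expect some overlap between individual values.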